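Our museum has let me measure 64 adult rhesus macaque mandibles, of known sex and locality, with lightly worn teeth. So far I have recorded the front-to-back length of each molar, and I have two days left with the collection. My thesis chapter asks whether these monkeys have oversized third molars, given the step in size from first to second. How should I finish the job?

A molar's dimensions arise from growth both along and across the jaw, and the two need not keep pace from tooth to tooth. Length records one direction, while area reflects both. A third molar can therefore be oversized by one measure and undersized by the other, with no settled reason to prefer either. Evidence for this reversal comes from rodents and is slight, so treat it as something to check in macaques.

Spend your two days taking replicated maximum buccolingual widths on the same teeth and repeating the lengths. Multiply the averages to estimate areas. Then build two matching tables, and compare sexes and localities in each before pooling.

In both tables, calculate each animal's D = (M3 − 2M2 + M1)/M1 and bootstrap a 95% interval for the mean. Also fit M3/M1 against M2/M1 by reduced major axis, where the inhibitory cascade expects slope 2 and intercept −1.

Write "oversized" on its own only if both intervals for D are entirely positive. Otherwise, give each measure its own conclusion and look at width ratios for a change in shape.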